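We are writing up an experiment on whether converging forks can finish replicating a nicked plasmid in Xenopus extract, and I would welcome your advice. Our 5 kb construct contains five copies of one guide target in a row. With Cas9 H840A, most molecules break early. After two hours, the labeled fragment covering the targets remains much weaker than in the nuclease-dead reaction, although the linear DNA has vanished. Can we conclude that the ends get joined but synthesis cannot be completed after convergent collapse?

This pattern can arise when the tool that breaks the forks also prevents their repair. Five tandem Cas9 targets cause efficient collapse, yet can leave synthesis at the no-repair level while the broken DNA turns into high-molecular-weight products. Persistent Cas9 binding is the likely explanation, though it is unproven. Change the substrate before drawing a general conclusion.

1. For a claim about Cas9, go down to one target. Add the complex during the final ten minutes of licensing, retain your nuclease-dead control, and check that the guide does not recognize the loading control. Collapse will be inefficient and results variable, so allow about six replicates. Intermediate copy numbers, wider spacing and other variants are untested.
2. For a claim about nicks generally, or as a positive control, build six tet operators alternating with five same-strand Nb.BsmI sites at 23 bp intervals. Nick the plasmid and gel-purify the circles free of enzyme. Bind Tet repressor for an hour beforehand and supply it in the replication extract to inhibit ligation. Leave it out of the no-collapse control. Expect nearly all molecules to collapse and synthesis to approach control levels.
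3. Measure collapse on each substrate using early, uncut samples. One collapse produces a linear daughter and a circular one, so f = 2L/(L + C), where L and C are their monomer signals. If the linear band is hidden, use f = 2(1 − C/C₀), taking C₀ as the control's peak circular signal. Rapid repair causes underestimation.
4. Recover two-hour products with phenol–chloroform, because spin columns lose the large ones.
5. Digest, divide the signal spanning the nicks by a control fragment, and express this relative to the no-collapse reaction. Include slightly shortened products, since completed repair often drops whole repeats.
6. Test for an excess over 1 − f/2, adjusted for replication efficiency. At 20% collapse, for instance, you would see 90% of control with no repair whatsoever.

If either new substrate clears its baseline while the original does not, your negative result belongs to the five-target design.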